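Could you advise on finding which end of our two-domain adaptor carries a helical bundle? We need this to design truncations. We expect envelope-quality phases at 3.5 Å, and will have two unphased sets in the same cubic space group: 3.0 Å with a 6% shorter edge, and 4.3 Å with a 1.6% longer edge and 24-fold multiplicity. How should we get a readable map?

Your crystals hold the same jointed molecule in quite different volumes. Combining their density helps only if its shape is preserved, because a single alignment can't follow parts that move separately. The tighter cell may have repositioned your domains, which is probably why such partners can disappoint. Averaging with it could erase the very helices you want to locate.

Start cross-crystal averaging with the 4.3 Å set, since a close cell takes priority while phases are weak. Judge its quality by I/σ and Rpim, as that multiplicity inflates Rmerge. Run density modification, build a mask around provisional helices, and refine the operator from near identity. This may be enough to assign the bundle. For residue-level truncation boundaries, go on to the 3.0 Å data by molecular replacement, searching with each domain's improved density separately.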